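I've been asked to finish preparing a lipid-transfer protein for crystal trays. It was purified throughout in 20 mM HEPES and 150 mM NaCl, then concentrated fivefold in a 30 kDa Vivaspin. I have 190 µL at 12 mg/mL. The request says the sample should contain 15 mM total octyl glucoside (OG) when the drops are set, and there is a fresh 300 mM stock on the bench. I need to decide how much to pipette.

How much detergent survives a spin concentration depends on the particular device and on the concentration going in, and micelle mass compared with the cutoff is no reliable guide. If this protein had entered the Vivaspin in detergent, I would need a retention factor for those conditions before calculating an addition. But its buffer was only HEPES and salt throughout purification. There was no detergent to pass or accumulate, and none bound to the protein. An ordinary dilution calculation is all I need.

First, I set the amount of OG already present to zero. The fivefold concentration and the membrane type do not enter the arithmetic.

Second, I use stock volume = (target concentration × sample volume − amount present) / (stock concentration − target concentration). With nothing to subtract in the numerator, that is 15 × 190 / (300 − 15), which comes to 10 µL. The denominator takes care of the extra volume I am adding.

Third, I check it the other way round. Ten microlitres of 300 mM stock contains 3.0 µmol, and 3.0 µmol in 200 µL is 15 mM. The request is for total OG, so I needn't work out how much of it the protein will bind.

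Fourth, I update the protein concentration. Going from 190 to 200 µL lowers it from 12 to 11.4 mg/mL, and that is the number for the tray sheet.

Fifth, I add the stock, mix gently to avoid foam and look for any cloudiness before dispensing. I'll label the tube with both concentrations and note that the OG went in after the spin.

A buffer-only spin or a detergent assay would tell me nothing useful here, since all the OG comes from a known volume of a known stock. I'll add the 10 µL and set the trays.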